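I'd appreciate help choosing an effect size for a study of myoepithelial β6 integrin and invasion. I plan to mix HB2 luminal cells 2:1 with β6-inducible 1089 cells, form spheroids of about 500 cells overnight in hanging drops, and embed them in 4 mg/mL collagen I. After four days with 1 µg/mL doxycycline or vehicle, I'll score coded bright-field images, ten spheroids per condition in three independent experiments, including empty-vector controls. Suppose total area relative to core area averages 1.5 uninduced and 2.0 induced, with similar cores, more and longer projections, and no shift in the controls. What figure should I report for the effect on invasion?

The measured area begins as cells in a compact spheroid. Over four days, these can stay in the core, divide or extend into the collagen. Division could inflate the outgrowth if β6 accelerated proliferation. However, general growth should also enlarge the core, whereas the cores are similar and the projections are more numerous and longer. Explaining the whole difference would require substantial extra growth confined to projections that must still penetrate dense collagen. Division may contribute, but is unlikely to be the main explanation. The unchanged empty-vector controls also argue against an effect of doxycycline itself.

Imaging then flattens the spheroid, losing some projections above and below the core. This applies to both conditions, and means that the result describes projected area, without giving the number or identity of invading cells.

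Finally, the ratio carries the core into the numerator, so a spheroid with no invasion scores 1.0. Subtracting that baseline leaves 0.5 core areas of outgrowth without induction and 1.0 with it. Similar cores mean that a shrinking denominator has not created the difference.

The figure to report is an approximately twofold increase in invasive area relative to core area, from 0.5 to 1.0, following β6 induction. The raw ratios of 1.5 and 2.0 should accompany it, although their 33% difference describes total area and understates the change in outgrowth. The confidence interval should come from the three experiment-level comparisons, and any power calculation can use the absolute difference of 0.5.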